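Sequencing the sites where a genetic tag has landed is meant to reveal how abundant each cell clone is. Yet insisting on a close match to the reference genome can erase a dominant clone, perhaps because the sequence beside its tag is unusual.

Pocket-finding software has a similar weakness. A score that marks promising drug sites in soluble proteins excludes many real ones in membrane receptors, probably because the simulated probes are spread among competing spots. In each case, the entry requirement is one that some true members cannot meet.

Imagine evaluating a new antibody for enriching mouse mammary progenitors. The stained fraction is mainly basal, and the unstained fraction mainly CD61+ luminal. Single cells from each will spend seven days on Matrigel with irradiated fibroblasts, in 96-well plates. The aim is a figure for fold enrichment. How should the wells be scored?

The tempting entry requirement is a visible organoid. Visibility would act like the match or pocket score, and luminal progenitors, with their smaller clones, would be the excluded members. With about half their productive wells overlooked, the antibody could appear to enrich progenitors when it merely selects bigger growers.

No software adjustment can show what an empty-looking well is able to grow. Harvest all wells individually on day 7 and replate them on irradiated fibroblasts, plating small or invisible clones entirely. Count epithelial colonies 6–7 days later. Calculate enrichment from the fractions of wells yielding any colony, and give median output per positive clone as a separate result.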